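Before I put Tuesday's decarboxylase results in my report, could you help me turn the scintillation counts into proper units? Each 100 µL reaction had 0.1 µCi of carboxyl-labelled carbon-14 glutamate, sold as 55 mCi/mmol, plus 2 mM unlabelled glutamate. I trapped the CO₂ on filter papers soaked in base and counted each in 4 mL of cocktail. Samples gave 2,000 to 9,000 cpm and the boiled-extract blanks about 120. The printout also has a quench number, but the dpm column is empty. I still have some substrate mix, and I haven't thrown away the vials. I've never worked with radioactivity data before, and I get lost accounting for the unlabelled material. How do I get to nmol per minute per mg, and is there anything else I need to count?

Count your substrate mix, which converts cpm directly to nmol without needing dpm. Count triplicate 5 µL portions with base-soaked filters in 4 mL of cocktail. Leave them overnight in the dark, since base causes chemiluminescence, and recount Tuesday's vials alongside. Similar quench numbers mean counting efficiency cancels. Otherwise, ask for a carbon-14 quench curve.

Each reaction contained 200 nmol unlabelled plus 1.8 nmol labelled glutamate, which behave alike. Scale the mix counts to one reaction's worth and divide by 201.8 to get cpm per nmol. Expect about 1,000 at 90% efficiency.

Activity = (sample cpm − blank cpm) ÷ (cpm per nmol × minutes × mg protein per reaction).

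Your samples therefore released roughly 2 to 9 nmol, assuming complete trapping and L-glutamate labelled at carbon 1 (check the label).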